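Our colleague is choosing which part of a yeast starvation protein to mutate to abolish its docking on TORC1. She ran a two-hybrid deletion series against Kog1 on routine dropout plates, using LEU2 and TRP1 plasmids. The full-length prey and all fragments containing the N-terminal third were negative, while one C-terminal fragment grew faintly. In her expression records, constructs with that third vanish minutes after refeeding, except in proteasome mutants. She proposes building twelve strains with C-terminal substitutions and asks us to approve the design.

A map drawn from these plates could put the docking site at the wrong end and waste all twelve strains. Every construct with the N-terminal third is cleared by the proteasome in fed cells, so the pattern may show only which fragments survive. Those negatives need retesting before any residues are chosen.

Rapamycin is unlikely to settle it. Enough to protect the prey stops colonies from forming, less may not protect it, and either dose acts on the bait complex. She should inhibit the proteasome in the agar itself.

1. Make a 15 mM stock of MG-132 in DMSO, which is 7.1 mg/mL.
2. Autoclave synthetic dextrose agar as −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Selecting for each reporter separately helps retain weak signals.
3. At about 55°C, mix in 5 mL of stock and 0.3 mL of 10% SDS per liter. This gives 75 µM drug, 0.5% DMSO and 0.003% SDS. The detergent helps the drug enter and must stay in.
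4. Prepare a twin set with solvent and detergent only.
5. On every plate, spot tenfold dilutions from an OD600 of 1 for each construct and for positive and negative control preys.
6. Read after three days at 30°C. A fragment counts if it outgrows the negative control under selection and grows comparably on −Leu/−Trp. If controls struggle only with MG-132, reduce the dose.
7. Before excluding any unstable fragment, verify by immunoblot that treatment increased its level. These concentrations come from one protein pair and have not been optimized.

If N-terminal fragments turn positive only with the drug, degradation probably distorted the first map. She should then confirm the smallest binding region in vitro, since many other proteins are also stabilized, and design her substitutions from the revised map.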